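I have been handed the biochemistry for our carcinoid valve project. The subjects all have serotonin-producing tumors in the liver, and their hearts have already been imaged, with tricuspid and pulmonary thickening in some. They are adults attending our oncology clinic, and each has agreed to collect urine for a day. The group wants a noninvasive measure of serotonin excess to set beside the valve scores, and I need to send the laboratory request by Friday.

My first thought is urinary 5-HIAA. Is there any reason to distrust it here? I know that in mice with serotonin-producing liver tumors it can stay near control levels while the right heart valves remodel, possibly because mice also dispose of serotonin by glucuronidation. There I would measure serotonin itself in 24-hour urine and use ln(serotonin/creatinine). Even that advice has mixed support across laboratories, and anyone using it should pilot both analytes.

But these are clinic patients. People clear serotonin mainly through monoamine oxidase, and 5-HIAA is their established marker. I will order the usual test.

1. I will review medicines and supplements with the treating team, recording somatostatin analogues and telotristat because they lower the result. Nobody should stop a prescription on their own.
2. I will ask patients to avoid bananas, pineapple, kiwi fruit, plums, tomatoes, avocados and walnuts for three days beforehand and during collection.
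3. Each patient will discard the first morning void, note the time, and save all urine up to and including a void at the same time the next morning. The container will be kept cold, with whatever preservative our laboratory specifies.
4. The laboratory will record the total volume and measure 5-HIAA by its validated HPLC or LC-MS/MS assay. It will also measure creatinine to help flag incomplete collections.
5. I will multiply the concentration in mg/L by the volume in liters to get mg per 24 hours, and compare that with the laboratory's reference interval.
6. I will check kidney function, since impairment can lower urinary values, and repeat any doubtful collections.
7. I will plot daily excretion against valve score.

Friday's request will be for standard 24-hour urinary 5-HIAA.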